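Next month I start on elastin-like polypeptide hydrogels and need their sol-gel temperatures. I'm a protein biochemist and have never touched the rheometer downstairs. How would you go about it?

Ask the instrument's owner to train you on an oscillatory temperature ramp, and practise on 20% poloxamer 407 to save protein. A 20 mm plate at a 0.5 mm gap needs about 160 µL.

Dissolve your protein cold, load onto the Peltier plate at 4 °C and ring the edge with mineral oil against drying. Wait five minutes, then heat to 50 °C at 1 °C/min, using 1 Hz and 1% strain. Report where the elastic modulus G′ overtakes the viscous modulus G″, from three fresh loadings, and cool back to check reversibility.

Keep concentration, salt and pH fixed, since all can shift the transition. Warm and invert a small tube first, because many ELPs form a cloudy liquid coacervate without gelling. For those, measure turbidity at 350 nm instead.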